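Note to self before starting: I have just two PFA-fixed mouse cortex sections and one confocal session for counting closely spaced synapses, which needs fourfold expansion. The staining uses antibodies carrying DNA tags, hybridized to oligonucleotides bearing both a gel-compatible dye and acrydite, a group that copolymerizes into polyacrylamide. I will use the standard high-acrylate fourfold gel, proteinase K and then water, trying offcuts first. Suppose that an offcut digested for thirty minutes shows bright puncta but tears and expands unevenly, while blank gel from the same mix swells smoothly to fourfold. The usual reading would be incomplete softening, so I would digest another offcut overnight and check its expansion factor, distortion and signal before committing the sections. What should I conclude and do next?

My blank gel reaches fourfold smoothly, so the monomer mix and the water are unlikely to be at fault. The tearing comes with the tissue, and thirty minutes is a short digestion for fixed cortex. Remaining crosslinked protein would resist swelling in just this way. Poor monomer penetration or weak polymerization inside the tissue could look similar, but longer digestion will help separate those possibilities, since it should cure only the softening problem.

Could overnight proteinase K cost me the signal? If the dye sat on the antibodies, I would worry about labelled fragments washing away. Mine sits on an oligonucleotide that also carries the acrydite, so its connection to the gel contains no protein. Once polymerization has recorded the position, the antibody is dispensable.

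What about the water? Short DNA duplexes can melt at very low salt, and a better softened gel might exchange more completely. That would matter if dye and anchor were on opposite strands, but they share one, so melting would release only the unlabelled tag. Destruction of the dye during polymerization is also a poor candidate, because it is gel-compatible and I already see bright puncta. Nuclease damage seems unlikely in fixed tissue bathed in protease.

It remains possible that some of the present brightness comes from unanchored label held by undigested protein. Full expansion will also dim the puncta by spreading the dye through sixty-four times the original volume. My planned signal check will show whether enough remains to count, and measuring expansion and distortion in the tissue tests what the blank cannot. All of this costs only an offcut and a night.

I am fairly confident that this is incomplete softening, and I see no reason to change the chemistry. I will digest the next offcut overnight and check it as planned. If it expands evenly to about fourfold with clear puncta, I will process both sections the same way and take them to the confocal.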